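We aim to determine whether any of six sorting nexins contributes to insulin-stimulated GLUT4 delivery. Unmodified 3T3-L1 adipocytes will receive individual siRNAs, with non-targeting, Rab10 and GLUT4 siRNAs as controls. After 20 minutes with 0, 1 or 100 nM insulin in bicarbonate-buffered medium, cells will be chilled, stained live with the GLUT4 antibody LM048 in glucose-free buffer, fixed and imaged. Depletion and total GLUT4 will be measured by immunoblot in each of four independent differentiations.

The usual analysis compares each knockdown with the non-targeting control and reads an unchanged signal as no detectable effect. That reading can fail when the signal comes from a tagged GLUT4 transgene, which may look healthy yet overlook changes affecting the native protein. Such a line first needs a knockdown panel compared against its parent. Here the adipocytes are unmodified and LM048 detects their own GLUT4, so that concern does not arise and the usual analysis applies.

Within each differentiation and dose, we will calculate response = knockdown surface signal / non-targeting surface signal. We will test log responses against zero, treating differentiations as replicates and adjusting for multiple comparisons. Controls should show roughly fivefold stimulation by insulin, weaker staining after GLUT4 depletion, and reduced translocation after Rab10 depletion.

Total GLUT4 will be reported alongside surface staining to help distinguish protein loss from altered trafficking. A well-depleted sorting nexin with a narrow confidence interval around a response of one will be reported as having no substantial effect at the depletion achieved.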